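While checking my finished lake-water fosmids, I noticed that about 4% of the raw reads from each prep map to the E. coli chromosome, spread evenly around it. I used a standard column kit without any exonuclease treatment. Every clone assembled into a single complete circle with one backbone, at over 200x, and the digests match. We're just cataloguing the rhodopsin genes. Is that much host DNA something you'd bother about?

No, 4% is normal, even good, for a column prep without exonuclease. Some sheared chromosome always carries over, and even coverage around the genome is just what that looks like. With single complete circles at over 200x and matching digests, there's no reason to re-prep or resequence.

Go ahead with the rhodopsin catalogue, using the vector-trimmed inserts. If you deposit the raw reads, just note the host fraction in your methods.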